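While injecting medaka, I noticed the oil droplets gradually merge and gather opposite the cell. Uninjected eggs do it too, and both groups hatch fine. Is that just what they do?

Yes, that's normal medaka development. After fertilisation, cytoplasm collects at the animal pole to form the cell, while the oil droplets move to the vegetal pole and fuse, eventually leaving one large globule that the young fish uses as an energy reserve.

It's also handy when injecting. Look opposite the droplets to find the cell, and use their progress as a rough clock, since tight clustering means first cleavage is getting close. If you need more time at the one-cell stage, keep the waiting eggs in chilled medium.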